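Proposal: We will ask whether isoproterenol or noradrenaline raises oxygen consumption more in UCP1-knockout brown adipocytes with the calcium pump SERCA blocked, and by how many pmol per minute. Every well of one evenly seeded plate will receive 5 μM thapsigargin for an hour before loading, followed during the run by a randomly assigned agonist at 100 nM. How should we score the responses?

Review: Your resting readings will come from drug-treated cells, and a reference that moves with treatment can counterfeit an effect. In yeast DNA-binding maps, a mutation can boost the free-enzyme control, making retained binding look lost. Similarly, thapsigargin can raise resting respiration without changing the stimulated peak, so a test of SERCA dependence against vehicle needs a pre-drug baseline.

That error requires the reference to shift differently between the groups compared. Yours receive the same thapsigargin. It may well raise their resting rates, but it then takes the same amount from both increments, leaving their order and absolute difference intact.

Pretreat as planned and score in the ordinary way. Subtract each well's last pre-agonist reading from its peak, and report the difference between agonist means in pmol per minute.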